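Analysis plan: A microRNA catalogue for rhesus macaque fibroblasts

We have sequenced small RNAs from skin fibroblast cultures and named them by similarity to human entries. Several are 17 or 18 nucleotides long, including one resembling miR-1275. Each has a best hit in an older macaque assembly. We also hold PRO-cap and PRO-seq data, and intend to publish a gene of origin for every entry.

All mature sequences will first be searched against a telomere-to-telomere macaque assembly, or the best available assembly supplemented with a complete macaque ribosomal repeat. Older references omit most of these repeats, so their products can be credited to accidental matches. Expected chance hits are about 2G/4^L for genome size G and length L, or roughly 0.4 at 17 nucleotides. In humans, miR-1275 and miR-4466 match both chromosome 6 and transcribed ribosomal DNA.

We will realign with ribosomal filters off and multiple hits allowed, then count against one entire repeat, the candidate genes and housekeeping controls. Strand-specific nascent boundaries and reads reaching into distinct flanks will identify transcribed candidates, which we will confirm in another cell type.

Entries with several candidates will be published as unresolved, since transcription does not identify the supplier of mature RNA. The human evidence is inconsistent and may not transfer to macaques. To resolve an entry, we will delete its proposed gene, verify the edit by sequencing, and compare mature RNA with that of unedited fibroblasts.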